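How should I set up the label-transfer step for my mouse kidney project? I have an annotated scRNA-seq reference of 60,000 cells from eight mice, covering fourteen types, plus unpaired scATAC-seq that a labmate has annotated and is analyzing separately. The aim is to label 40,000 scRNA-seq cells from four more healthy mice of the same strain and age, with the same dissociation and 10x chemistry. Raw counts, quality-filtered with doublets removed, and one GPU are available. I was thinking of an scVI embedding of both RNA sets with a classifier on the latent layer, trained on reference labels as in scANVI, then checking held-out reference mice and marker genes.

What the classifier will report is which labeled reference cells a new cell most resembles in a space learned from RNA counts. Reading that as cell identity requires that both datasets measure the same features, that the reference covers the populations present, and that batch correction leaves the biological differences intact.

The first requirement is met, because both sets are scRNA-seq with the same chemistry, and raw counts are what scVI models. The scATAC-seq would raise a harder problem, since accessibility does not translate directly into expression, but it is being analyzed separately and contributes nothing to these labels.

Coverage is the part I have to assume, as the classifier will assign one of fourteen names even to an unfamiliar cell. That would worry me with injured kidneys, a different age or another dissociation method, any of which could yield states the reference lacks. Here the mice are healthy and matched in strain, age and preparation, and 60,000 cells from eight animals should represent what that protocol routinely recovers. Doublets, another source of misleading assignments, have been removed. A very rare population could still be absorbed into a neighbor, but nothing suggests a new one, and the planned marker review is the appropriate place to notice it.

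Could the embedding erase real differences? With the same cell types expected across animals, mouse or library effects should be separable from identity. Adjacent tubule segments may blur at their boundaries, though that partly reflects continuous biology. Holding out whole reference mice will show how well those distinctions transfer to a new animal, without the optimism of a random split of cells. That test measures agreement with the existing annotation, and the markers then tie the labels back to known kidney biology. A total of 100,000 cells is comfortable on one GPU.

I would set it up just as you describe: train scVI on both RNA sets with sample as the batch, initialize scANVI from it with the new cells unlabeled, and finish with your held-out mice and marker genes.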